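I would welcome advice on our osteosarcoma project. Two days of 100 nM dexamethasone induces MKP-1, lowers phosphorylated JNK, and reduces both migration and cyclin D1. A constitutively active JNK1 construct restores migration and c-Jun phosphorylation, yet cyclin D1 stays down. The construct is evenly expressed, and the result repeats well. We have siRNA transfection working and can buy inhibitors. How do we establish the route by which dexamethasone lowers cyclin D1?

Most people would start hunting for a JNK-independent route, taking the restored migration as proof that the construct works. But that control only shows that it can do JNK1's jobs. MKP-1 also inactivates JNK2, which you have not replaced and which could be maintaining cyclin D1. Both phosphorylate c-Jun, so that blot cannot distinguish the explanations, and neither can even expression or further repeats.

I would proceed in this order.

1. Determine which JNKs your cells contain and which lose activity with dexamethasone. Expect JNK1 and JNK2, and check JNK3. If only JNK1 is affected, look for another route.
2. Without dexamethasone, apply two distinct pan-JNK inhibitors separately, such as JNK-IN-8 and SP600125, and confirm inhibition. If both lower cyclin D1, another JNK becomes a strong suspect.
3. During dexamethasone treatment, knock down the glucocorticoid receptor and, separately, MKP-1. A smaller fall in cyclin D1 places it downstream of them. MKP-1 also acts on ERK and p38, so this alone does not implicate JNK.
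4. Knock down each expressed JNK on its own, ideally with two siRNAs apiece, and blot to show that its relatives are untouched. Measure migration and cyclin D1 in parallel. This is the central experiment: if the isoforms have different jobs, migration should track JNK1 and cyclin D1 another isoform. If single knockdowns have no effect, combine them to look for redundancy.
5. Express the implicated isoform in active form with dexamethasone present. This tests whether losing its activity actually accounts for the steroid's effect.

For now, say that JNK1 was insufficient to restore cyclin D1, and leave JNK involvement open in your diagram. Agreement among steps 2 to 4 would make the other isoform the probable mediator, with step 5 as the direct test. Turn to a separate pathway if cyclin D1 withstands verified pan-JNK inhibition or stays low with all relevant isoforms restored.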